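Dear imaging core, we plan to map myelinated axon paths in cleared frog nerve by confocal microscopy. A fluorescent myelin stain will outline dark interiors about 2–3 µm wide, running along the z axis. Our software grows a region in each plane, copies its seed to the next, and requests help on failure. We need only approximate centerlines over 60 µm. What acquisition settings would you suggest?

The setting to think hardest about is the z step, because your software relies on a tiny target staying put between views. Spreading those views apart gives the target more opportunity to slip away, so fewer images can mean more rescues.

In physical sections of axons under 4 µm, widening a 0.8 µm interval two- or threefold adds roughly 35–45% to total corrections, probably through wandering, shape change and misalignment. Optical planes should register better, but your axons can still wander, so we suspect a penalty without knowing its size.

Plan to acquire at 0.8 µm and trace every plane, with about ten pixels across each interior. We will first collect a short stack for you to trace at full, half and one-third sampling, using identical axons with the smallest fairly represented. Count total stops over the same depth, and keep every plane unless a wider step does as well without silent jumps.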